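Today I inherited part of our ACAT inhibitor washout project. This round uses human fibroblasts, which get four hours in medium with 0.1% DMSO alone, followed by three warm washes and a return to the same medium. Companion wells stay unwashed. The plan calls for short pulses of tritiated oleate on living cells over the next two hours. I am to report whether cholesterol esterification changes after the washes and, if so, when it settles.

The word washout makes me pause. When ACAT has been inhibited, cholesterol collects around it, and removing the drug produces a surge of esterification. An oleate pulse then overstates how much enzyme has recovered, and the answer has to come from lysates in mixed micelles with excess cholesterol.

These wells, however, get only DMSO. Nothing has blocked the enzyme, so there is no backlog to release. If washing changes the cells' esterification rate, that is exactly what I have been asked to see. The planned pulse is right, and I will run it this way.

1. I'll seed triplicate washed and unwashed wells for each time, keeping density and serum lot the same.
2. I'll pulse one set before washing, and others at 15, 30, 60, 90 and 120 minutes afterward. Each gets the same amount of albumin-bound tritiated oleate for the same short period at 37°C, within the range where incorporation is linear.
3. I'll end each pulse on ice with cold rinses. Wells stopped immediately after label addition will be my blanks.
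4. I'll collect the cells, save a portion for protein measurement, and extract the remainder with 2:1 chloroform:methanol, including 50 µg of cholesteryl oleate as carrier.
5. I'll develop TLC plates in petroleum ether:diethyl ether:acetic acid at 90:10:1, then scrape and count the cholesteryl ester bands.
6. I'll calculate incorporation as (sample dpm − blank dpm) ÷ (dpm per pmol × pulse minutes × mg protein extracted).
7. I'll plot washed wells as a percentage of their unwashed companions, showing the replicate spread.

The settling time will be the earliest point from which the two series agree within that spread. If they agree throughout, I'll report that washing had no detectable effect.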